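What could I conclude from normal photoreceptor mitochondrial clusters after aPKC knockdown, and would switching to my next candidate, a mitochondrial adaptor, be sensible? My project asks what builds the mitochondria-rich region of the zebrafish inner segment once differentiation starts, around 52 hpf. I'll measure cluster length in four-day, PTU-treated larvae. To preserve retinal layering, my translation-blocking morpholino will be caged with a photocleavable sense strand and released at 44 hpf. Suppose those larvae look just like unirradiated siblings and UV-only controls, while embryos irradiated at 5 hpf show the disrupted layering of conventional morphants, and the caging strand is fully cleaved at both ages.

Disrupted layering after irradiation at 5 hpf shows that the released morpholino can work. Full cleavage at both ages rules out poor UV penetration in the older embryos, normal unirradiated siblings argue against serious leakage, and the UV-only group covers light damage. PTU is shared across the comparisons. All of that establishes that you released the reagent at 44 hpf, but none of it shows that photoreceptors lacked aPKC when they built their clusters.

A translation blocker stops new synthesis and leaves existing protein in place. By 44 hpf, the retinal neuroepithelium has already accumulated apical aPKC, which is why layering survives. Differentiation begins only eight hours later, and the cells are making their last divisions, so there will be little further dilution by division. A stable apical pool could last through much or all of cluster formation. Release at 5 hpf is quite different, because it prevents that pool from accumulating and is followed by extensive proliferation. The early control could therefore succeed while the late treatment removes hardly any protein. Declining morpholino concentration by day four adds to this risk.

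Normal clusters would thus be expected both if aPKC is dispensable and if it is still there. Measuring more larvae would not distinguish these readings, whereas looking at the protein would. A whole-larva western would be dominated by other tissues, so the measurement has to be local. An antibody recognising both aPKC lambda and zeta would also reveal a paralogue that the morpholino spares.

Before switching, immunostain retinal sections from late-irradiated and unirradiated siblings at about 52, 72 and 96 hpf, with early-irradiated morphants as the reference for depletion. If apical aPKC is largely gone throughout that period and clusters are normal, conclude that normal cluster length needs little or no aPKC at this stage, and move to the adaptor. If substantial protein remains, treat aPKC as untested and inhibit the protein directly, for example with a dominant negative expressed in differentiating photoreceptors.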